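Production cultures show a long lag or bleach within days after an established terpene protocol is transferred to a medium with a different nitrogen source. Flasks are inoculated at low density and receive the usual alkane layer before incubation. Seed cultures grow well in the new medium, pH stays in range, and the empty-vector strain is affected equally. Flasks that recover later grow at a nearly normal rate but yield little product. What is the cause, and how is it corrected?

The likeliest cause is overlay stress on dilute cells. In cyanobacteria, dodecane that is nearly harmless on nitrate can inhibit growth on urea. Healthy seeds and an equally affected empty-vector strain argue against the medium alone or product toxicity.

Add the alkane and any inducer once growth is established, around 72 hours, since dilute cultures probably make little product to lose. If inhibition persists, wait longer or inoculate three to five times more heavily from exponential, medium-adapted seed, and halve the light for the first two days.

To confirm, compare immediate, delayed and no overlay in both media at equal nitrogen, in triplicate. The best timing may vary, so choose by total product recovered. If dilute cultures also fail without overlay, suspect light stress or, with ammonium or urea, ammonia toxicity, and feed nitrogen in 1 to 2 mM portions.

Poor yield after recovery probably reflects lost production time, though the new medium may still yield less. Nonproducing mutants can also take over, so restart from frozen stock.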